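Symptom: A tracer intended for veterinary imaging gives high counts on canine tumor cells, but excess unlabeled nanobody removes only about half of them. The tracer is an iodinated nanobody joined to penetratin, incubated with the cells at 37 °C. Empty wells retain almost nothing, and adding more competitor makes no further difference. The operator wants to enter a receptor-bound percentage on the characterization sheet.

Likely cause: Penetratin adds receptor-independent binding, and plain nanobody may displace some of that too. The half that disappears is therefore not necessarily receptor-bound, nor is it a safe minimum. Neither clean empty wells nor a plateau excludes this.

Remedy: Measure how much the competitor removes from canine cells lacking the receptor, ideally a knockout of your line. Run both lines with and without competitor, keeping cell amounts, concentrations, time and temperature equal. Separate surface from internalized counts by cold acid washing, and convert to percent of added activity.

Subtract the negative line's decrease from the positive line's decrease, propagating all four errors. Divide by the positive line's total for the specific fraction.

Checks: Peptide-free tracer should block almost fully and scarcely bind negative cells. If more conjugate remains on blocked positive cells than on blocked negative cells, titrate competitor on both and call the result approximate. These checks matter because the correction is unvalidated. If no negative line exists, enter the value as "blockable binding."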